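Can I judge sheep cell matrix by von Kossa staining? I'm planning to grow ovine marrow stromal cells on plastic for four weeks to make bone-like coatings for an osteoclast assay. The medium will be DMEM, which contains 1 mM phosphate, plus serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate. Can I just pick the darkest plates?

Dark plates can carry mineral with the wrong composition. With human marrow cells, 10 mM β-glycerophosphate produces more mineral than a 3 mM supplement, but its calcium-to-phosphate ratio is below bone's, most likely through spontaneous precipitation. It still stains. Free phosphate also plunges at each feed and rebuilds as the ester is hydrolyzed, whereas sodium phosphate holds fairly level.

I'd anticipate this in sheep too, but the species is different and even the human findings vary by lab, so run a pilot:

1. Blend dibasic and monobasic sodium phosphate to pH 7.4.
2. Compare 3 mM of this with 3 and 10 mM β-glycerophosphate and no supplement, using two or more animals and cell-free wells.
3. Measure medium phosphate on either side of feeds.
4. At four weeks, fix for 30 minutes in 4% paraformaldehyde in Tris-buffered saline, rinse twice in that saline, and extract in 1 M HCl for 48 hours at 37 °C.
5. Determine both ions colorimetrically.

Choose a medium that gives a molar Ca/P near 1.63 and leaves cell-free wells clear, favoring 3 mM sodium phosphate if it passes.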